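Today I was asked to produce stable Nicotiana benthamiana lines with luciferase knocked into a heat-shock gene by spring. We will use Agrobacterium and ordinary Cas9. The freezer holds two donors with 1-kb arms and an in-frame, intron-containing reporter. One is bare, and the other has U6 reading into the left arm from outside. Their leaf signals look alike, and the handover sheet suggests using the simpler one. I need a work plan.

Those similar signals tell me about one arrangement of U6. Nobody has tried it beyond the right arm, facing backward, where it might lift knock-in severalfold. That cloning is cheap compared with a season spent on a bare donor that may give me nothing.

Should I switch to a polymerase II promoter instead? I see no need yet. The idea is to loosen the duplex, which may happen even if the transcript stops early.

I will make the right-end reverse version and check that guide sites bracket each whole module. Then I will infiltrate the three donors on at least three separate occasions, holding Cas9 and guides constant, and divide each two-day signal by the bare donor's. The mechanism is uncertain and the better end may vary by gene, so I will follow those ratios. If screening falls through, I will take the right-end design.

Assuming 3% knock-ins, ln(0.05)/ln(0.97) calls for about 100 regenerants for a 95% chance of at least one. Candidates will need both junctions sequenced from outside the arms, a full-length check, and progeny testing.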